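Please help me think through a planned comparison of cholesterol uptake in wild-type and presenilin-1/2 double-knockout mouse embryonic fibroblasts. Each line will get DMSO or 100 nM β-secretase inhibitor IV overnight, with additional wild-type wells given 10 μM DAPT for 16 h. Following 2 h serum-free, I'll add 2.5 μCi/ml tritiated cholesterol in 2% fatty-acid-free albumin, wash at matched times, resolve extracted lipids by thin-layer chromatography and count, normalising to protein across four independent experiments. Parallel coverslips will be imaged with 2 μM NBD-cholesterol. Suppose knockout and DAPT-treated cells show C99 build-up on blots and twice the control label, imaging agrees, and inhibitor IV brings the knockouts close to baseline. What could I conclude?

Let's imagine our conclusion proved wrong despite clean controls, and work backwards. Every well receives external cholesterol, so could the delivery itself create the difference? At a typical specific activity of roughly 50 Ci/mmol, we are adding about 50 nM, far too little to load the cells appreciably. Albumin and serum withdrawal can disturb cholesterol balance, but all groups share them. An artefact would have to double labelling, appear with both knockout and DAPT, and disappear with β-secretase inhibition. That is unlikely.

Next we ask what the counts represent. They measure entry minus loss, so slower efflux could resemble faster uptake with either probe. To explain a doubling, controls would have to lose at least half their incoming label during the incubation. That is unlikely at early times, when tracer is diluted into a large cellular pool, so our earliest matched time is the most informative.

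Finally, both secretases have other substrates, and one could accumulate alongside C99. We can't strictly exclude that, but C99 rises as predicted and binds cholesterol, making it the strongest candidate. Rescue in cells already lacking γ-secretase also argues against loss of Aβ or a clonal peculiarity.

We could therefore conclude that losing γ-secretase activity roughly doubles net uptake of albumin-delivered free cholesterol, through a β-secretase-dependent process most likely driven by C99 accumulation. The comparison is sound as planned.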